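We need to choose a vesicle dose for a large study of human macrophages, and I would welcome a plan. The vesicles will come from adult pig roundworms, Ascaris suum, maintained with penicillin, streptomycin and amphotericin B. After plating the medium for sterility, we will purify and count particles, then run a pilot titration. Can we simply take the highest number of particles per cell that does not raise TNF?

First establish that the pilot material is free of mycoplasma. They slip past plating and co-purify with vesicles, and nobody has established how much they alter counts or TNF, the two numbers your dose rests on.

Assay each day's medium specifically for them, and combine only harvests that also plate clean. Exclude positives, confirm by PCR, and try again with fresh worms on the full regimen below, testing as before.

Your mixture needs ciprofloxacin to keep mycoplasma out, although this is only briefly documented. Prepare 0.9% saline with 200 U/mL penicillin, 200 µg/mL streptomycin, 1.25 µg/mL amphotericin B and 10 µg/mL ciprofloxacin. Using fresh solution at 37 °C each time, wash for 15 minutes four times, then for an hour three times. Maintain the worms for three days in RPMI-1640 with half-strength drugs (37 °C, 5% CO2), harvesting daily.

High doses raise TNF even with negative tests, so measure residual endotoxin and run vesicles alone beside depleted fractions and processed worm-free medium. Choose your dose from that titration, using only cleared harvests.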